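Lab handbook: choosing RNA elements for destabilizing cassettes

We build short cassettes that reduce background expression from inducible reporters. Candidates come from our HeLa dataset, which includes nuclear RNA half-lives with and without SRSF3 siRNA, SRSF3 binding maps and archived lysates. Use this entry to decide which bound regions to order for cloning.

1. Blot the archived lysates before ranking anything. Probe SRSF3, RBM7, ZCCHC8, MTR4, RRP40 and a loading control. Silencing SRSF3 in HeLa also lowers RBM7, ZCCHC8 and MTR4, together called NEXT. Because NEXT feeds RNAs to the exosome, a strongly stabilized transcript may carry SRSF3 sites that would do nothing in a cassette.

2. Read the bands against titrated control lysate, because the size of this loss is not well established.

3. Inspect known NEXT substrates, including promoter upstream transcripts. Their accumulation warns that the ranking reflects broadly weakened decay.

4. Label candidates "direct or indirect" whenever NEXT is reduced or untested. Filtering by binding does not remove this uncertainty, since a bound RNA can still respond solely to adaptor loss.

5. Pilot a few regions with intact and mutated SRSF3 sites in undepleted cells, where NEXT is preserved. Measure decay in both nucleus and cytoplasm, because the sites may affect export.

6. Order full cassettes only for regions whose intact sites speed decay, since that is the property the cassette needs.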